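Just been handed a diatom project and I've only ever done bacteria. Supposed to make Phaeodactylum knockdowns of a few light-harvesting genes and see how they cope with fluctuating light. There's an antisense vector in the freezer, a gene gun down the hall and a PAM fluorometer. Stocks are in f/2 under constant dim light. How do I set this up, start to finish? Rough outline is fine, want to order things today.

Shoot in one antisense construct per gene plus empty vector, screen for reduced protein, then compare three independent lines each under steady and fluctuating light. Budget four to five months.

Check the vector's marker first, which is usually Sh ble for zeocin. Today, order zeocin, sea salts, f/2 nutrients, agar, 0.6 µm gold, 1,550 psi rupture discs, macrocarriers, stopping screens, spermidine, calcium chloride, primers and an RNA kit. Add antibodies if available, and a programmable LED panel.

Clone 250 to 400 bp of each gene in reverse, choosing divergent regions because this family cross-silences easily. If the promoter is fcpA or fcpB, remember that it's light-regulated, so knockdown may shift with treatment. Meanwhile, grow cells at 20°C and about 50 µmol photons/m²/s, expecting roughly one doubling daily, and check for bacteria on marine agar.

Spread 50 million exponential cells in the centre of a half-strength seawater f/2 plate, since full salt weakens zeocin. Bombard at about 6 cm with 1 µg DNA per shot, three to five plates per construct, plus a no-DNA control. Recover for one to two days, then replate on 100 µg/ml zeocin. Colonies take two to four weeks. Restreak, confirm the cassette by PCR, and screen 20 to 30 per construct by western and qPCR, including close relatives. Antisense can block translation here, so unchanged mRNA doesn't rule out knockdown.

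Acclimate triplicate cultures for a week or two, diluting to stay below about two million cells/ml so they don't shade themselves. Try four minutes at 30 µmol and one at 500, against a steady 125 for the same daily dose, and check that the lamps aren't warming the flasks. Measure growth rate, Fv/Fm, and NPQ induction and recovery at the same time each day. Before PAM readings, give 20 to 30 minutes of very dim light, because darkness can induce quenching in diatoms.

Recheck silencing during each experiment, as it can fade. If it's persistently weak, switch to Cas9 delivered by conjugation.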